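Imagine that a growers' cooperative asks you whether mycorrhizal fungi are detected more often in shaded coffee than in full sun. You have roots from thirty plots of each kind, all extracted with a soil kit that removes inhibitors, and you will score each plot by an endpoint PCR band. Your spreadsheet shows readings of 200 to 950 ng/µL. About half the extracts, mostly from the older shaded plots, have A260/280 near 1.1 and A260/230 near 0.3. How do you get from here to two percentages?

Your percentages depend on which plots you allow into the denominator, so settle that first. The obvious move is to drop the extracts with bad ratios. Do that, and you lose much of the shaded group and compare whatever happens to remain. Redo just those with CTAB, and you have tangled shade with extraction method. Worse, CTAB extracts can fail despite slightly better ratios, so you might manufacture a shortage of fungi under shade.

Remember that absorbing ultraviolet light and inhibiting polymerase are different properties. These extracts have had inhibitors removed, you are going to dilute them, and your target is short and present in many copies. Expect them to work, and let amplification decide.

Start by dividing each reading by 20 and diluting by that factor. An extract reading 800 gets a 40-fold dilution. You probably have less than the nominal 20 ng/µL, but you need very little. Put 2 µL into a 25 µL Taq reaction with 1 µM each of AMV4.5NF and AMDGR. Run 35 cycles of 45 seconds at 95 °C, 45 seconds at 58 °C and 60 seconds at 72 °C.

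Score a distinct band near 300 bp as positive, provided your no-template control is blank. Ignore faint, much smaller products, which are probably primer dimers. Sequence representative bands to confirm what they are.

Now take each empty lane and try more template, less template and a spike of amplifiable DNA. If the extract suppresses the spike, that plot is unresolved. If the spike works and the extract alone stays blank, record the fungi as not detected. For each group, divide positives by plots with an interpretable result, and report the unresolved plots too.

Be modest in your conclusion. The evidence for using such extracts is slim and does not cover weakly colonised roots, so stain some negative roots as a check. You have measured detection, which tells you neither abundance nor community composition.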